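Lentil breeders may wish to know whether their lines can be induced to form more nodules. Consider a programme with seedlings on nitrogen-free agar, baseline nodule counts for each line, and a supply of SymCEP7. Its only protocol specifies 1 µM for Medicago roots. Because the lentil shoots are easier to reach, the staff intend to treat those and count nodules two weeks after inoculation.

Measure the shoot dose response first, comparing water separately with each tenfold step from 1 pM to 1 µM. A dose that helps through roots can inhibit through shoots. On Medicago petioles, 1 µM reduces and delays nodulation, 100 nM has no detectable effect, and 10 pM to 10 nM promotes it. Lentil's range cannot be assumed to match, so try lower doses before calling any line unresponsive.

Begin shoot dosing by inoculation, and any root comparison at least 48 hours beforehand. Limited evidence suggests that shoot dosing a day late fails, which staggered starts can check.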